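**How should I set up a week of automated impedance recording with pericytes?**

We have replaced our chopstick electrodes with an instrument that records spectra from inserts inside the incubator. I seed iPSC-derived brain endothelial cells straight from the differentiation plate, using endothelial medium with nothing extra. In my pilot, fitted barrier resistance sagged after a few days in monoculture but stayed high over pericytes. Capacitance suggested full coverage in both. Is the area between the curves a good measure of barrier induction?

**Best answer**

It can be, once the lower curve comes from well-plated cells. Add 10 µM Y-27632 for the first 24 hours. Many people save this ROCK inhibitor for thawing, but freshly dissociated cells also attach and spread better with it. Leaving it out can cost about half the resistance and bring an early decline. Pericytes can make up that loss, so the area between your curves may consist mostly of recovery from plating.

Frequent readings cannot separate those explanations. Neither can full coverage, since a weakened sheet can be confluent and exceed 1,500 Ω·cm².

I would set up the next run like this:

1. Lift the cells with Accutase for 15–20 minutes and pool them. Add the inhibitor to one half and vehicle to the other.
2. Plate equal numbers on inserts coated with collagen IV and fibronectin. Reserve cell-free inserts as blanks.
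3. At 24 hours, replace the liquid above and below with drug-free endothelial medium.
4. Now load the instrument, giving each plating condition wells with and without pericytes. This timing keeps the drug away from them. Start near one pericyte to five endothelial cells, keep them off the endothelial seeding surface, and use endothelial medium everywhere.
5. Record for a week, with two inserts per condition in each of at least three differentiations.
6. Convert to TEER as (resistance − blank) × filter area. Check whether your fitting software already makes these corrections, so you don't apply them twice.
7. Show absolute peaks alongside traces scaled to each differentiation's monoculture peak.

If the inhibitor alone raises your monoculture to the coculture curve and pericytes add nothing more, the pilot showed rescue. If pericytes beat a high, steady, inhibitor-treated control, integrate that gap. The evidence comes from a narrow range of cells, and yours could show a real gain.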